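Sprout assays are meant to reveal how a treatment such as salt alters plant chemistry. Yet melon sprouts that are ready early can respond quite differently from those ready a week later. Putting both picks into one extract waters down any change peculiar to either.

Biofilm assays are meant to measure attached bacteria. They usually merge the growth at a well's waterline with that on its base, so a thick waterline ring can drown out a response below. Both methods lose information by mixing distinguishable parts before measuring them.

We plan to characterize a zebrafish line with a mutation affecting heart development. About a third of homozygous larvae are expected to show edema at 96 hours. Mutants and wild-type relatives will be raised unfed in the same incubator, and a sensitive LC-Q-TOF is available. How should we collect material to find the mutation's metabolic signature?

A shared genotype does not ensure a shared response, and an average shrinks any change that only some members show.

- **The responsive part:** one sprout cohort, the basal film, and probably the edematous mutants.
- **The diluting part:** the other cohort, the ring, and any mutants resembling wild type.
- **The mistaken verdict:** salt, growth conditions or the mutation has only a slight, general effect.

Make one scored larva the replicate, since a pool may add no coverage: one can return as many quality-filtered features as ten. Evidence from different labs is mixed, so confirm this with one, two and ten larvae, checking the metabolites you need. If it holds, freeze-dry and mill each animal in 500 µL of 80% isopropanol. Analyze 8–12 per genotype, including mutants with and without edema, and pool spare wild types solely for quality control.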